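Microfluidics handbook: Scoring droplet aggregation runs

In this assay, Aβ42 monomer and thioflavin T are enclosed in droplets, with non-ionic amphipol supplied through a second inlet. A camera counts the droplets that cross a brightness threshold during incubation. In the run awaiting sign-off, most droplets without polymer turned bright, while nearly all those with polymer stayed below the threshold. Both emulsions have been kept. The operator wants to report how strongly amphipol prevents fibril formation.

A quick count would label every dim droplet fibril-free, although it could be full of fibrils. Aβ42 monomer can assemble extensively in this amphipol with little dye response, possibly because polymer covers the binding grooves. Counting more droplets only repeats the error.

1. Confirm what entered the chip. With monomer, even faint brightening may mean substantial growth. Oligomers first made in dodecyl phosphocholine, then given amphipol and cleared of detergent with beads, can remain without fibrils. The camera can hardly tell these cases apart.

2. Examine the contents by electron microscopy, as this is the deciding check. Break both emulsions at the same age, after the control has aggregated. Dilute the aqueous phases to about 15 μM peptide, apply them to glow-discharged carbon grids for one minute and stain with 0.75% uranyl formate. Search several fields for fibrils and particles lining them.

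3. Process polymer-only droplets identically. Empty amphipol forms spheres around 5 nm wide, so spheres alone do not demonstrate oligomers. Staining also dilutes any detergent and may distort oligomers that need it.

4. Read the images alongside the counts. Numerous fibrils from dim droplets invalidate the threshold. Their absence supports suppression, but use size exclusion chromatography with NMR or limited proteolysis to learn what remains in solution.

5. Quantify without dye if a figure is required, because grids do not measure mass. Spin pooled aqueous material and compute the sedimented fraction as 1 − (supernatant concentration / total concentration). Adding amphipol to finished fibrils may also reveal interference, though a steady signal cannot exclude coating during growth.

6. Report only fewer bright droplets until an independent method agrees. The evidence for masking is slim and its mechanism unconfirmed, so these checks must establish whether counting works for your mixture.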